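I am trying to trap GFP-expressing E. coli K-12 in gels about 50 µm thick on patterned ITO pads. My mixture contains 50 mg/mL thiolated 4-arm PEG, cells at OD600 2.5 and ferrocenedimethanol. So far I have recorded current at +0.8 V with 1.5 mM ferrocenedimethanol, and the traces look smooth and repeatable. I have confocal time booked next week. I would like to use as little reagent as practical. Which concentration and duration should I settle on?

With live cells in the mixture, the same charge can produce very different amounts of gel. Below about 2 mM mediator, current keeps flowing while the film barely grows, even at modest cell densities. The likely reason is that bacteria reduce the oxidized mediator, which cycles back to the electrode without linking PEG. Crosslinking depends on how far oxidant supply exceeds that consumption, so settle the concentration before the duration.

1. Label about 0.1% of your PEG with a red fluorophore, since cell positions alone will miss empty gel.
2. Choose one delay between loading and applying the potential, and keep to it. Settling can multiply the cell count without altering thickness.
3. Begin at 5 mM and +0.8 V with cells present. Raising the voltage is unlikely to rescue your 1.5 mM mixture.
4. To locate your minimum, try 0.5, 1, 2, 3 and 5 mM for 10, 30, 60 and 120 s. Rinse each pad, then obtain thickness and trapped cell number from confocal stacks.
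5. Calculate Q = ∫I dt and plot both measurements against it, with a separate curve for each concentration. Compare runs at equal charge, noting their mean current density, Q/(area × time).
6. Wherever charge climbs but the film stays thin, increase the mediator. If similarly sized inert beads allow gelation under those same conditions, that points to interference by the cells.
7. Pick a concentration safely above the threshold, treating 2 mM as marginal, and only then adjust time. At 5 mM, expect roughly 60 µm in 60 s, scaling with the square root of time and seldom passing 100 µm. About 40 s is a sensible first try for your target.

Diversion by cells has not been measured directly, and the threshold rests on one formulation and runs of up to two minutes. Much longer runs are untested. Repeat the calibration if you change the organism, mediator or electrode.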